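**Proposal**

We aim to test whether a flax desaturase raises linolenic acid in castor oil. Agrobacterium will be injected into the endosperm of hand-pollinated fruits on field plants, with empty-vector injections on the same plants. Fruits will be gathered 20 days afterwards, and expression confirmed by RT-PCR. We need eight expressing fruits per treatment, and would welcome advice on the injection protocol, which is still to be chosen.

**Review**

Bacterial infection could itself alter fatty acids, but your empty-vector injections account for that.

The open choice is when to intervene in a developing organ that must then go on living. The earlier one acts, the more of its output one can influence. Yet very young tissue may not survive the intervention, perhaps because it is still dividing, so the timing that promises the largest effect can deliver no sample.

Here you will be tempted to get the desaturase in before any oil is laid down. That would cost you the harvest, since seeds injected 20–30 days after pollination nearly all abort within 20 days.

Write in about 40 days, the time of fastest oil synthesis, and accept some dilution by oil already present. Field temperatures can shift development, so dissect spare fruits to check that the endosperm is filling and not yet drying. Pass a 0.33 mm needle through the fruit wall, make a second hole in the seed, and infiltrate about 300 µL at an optical density of 0.2. Budget for losing 50–60% nonetheless. Eight survivors require at least 20 fruits per treatment, or 40 if only half express.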